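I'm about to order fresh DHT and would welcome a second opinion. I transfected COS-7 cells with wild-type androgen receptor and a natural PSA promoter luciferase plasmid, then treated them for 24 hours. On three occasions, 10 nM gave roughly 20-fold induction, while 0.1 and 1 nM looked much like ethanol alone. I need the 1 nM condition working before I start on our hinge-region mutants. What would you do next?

Your DHT may be fine. Despite tight receptor binding, the PSA promoter can stay nearly silent at 1 nM and then climb steeply, because the dose needed depends heavily on the promoter. Not every lab sees this, so test it. Put the same dilutions on PSA and on a reporter containing two hormone response elements and a TATA box. If that reporter responds at 1 nM and PSA responds at 10 nM, the promoter probably explains your flat wells. Use the tandem reporter for low-dose mutant comparisons, and confirm on PSA at higher doses.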